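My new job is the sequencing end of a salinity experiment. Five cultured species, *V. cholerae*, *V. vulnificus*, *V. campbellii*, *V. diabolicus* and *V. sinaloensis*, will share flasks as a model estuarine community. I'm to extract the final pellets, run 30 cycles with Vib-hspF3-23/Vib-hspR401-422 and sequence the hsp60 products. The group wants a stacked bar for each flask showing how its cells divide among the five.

Bars drawn straight from reads would misrepresent the cells. With these primers, *V. cholerae* and *V. vulnificus* swell a bit more than twofold at a tenth of the cells each, and about 1.3-fold near a third. *V. diabolicus* and *V. sinaloensis* shrink severalfold.

The inflated pair carry hsp60 on both chromosomes, which tempts me to divide by two. But that is only a possible contributor, and it can't account for the whole spread.

What I really need is extra pellets whose makeup I know. I'll prepare replicate balanced and lopsided blends of counted cells and put them through my own kit and PCR, adding both gene copies into each species' total.

If the blends come back materially skewed, I'll try reweighting. The balanced blend gives each species a factor, read share over cell share. I divide each flask's read shares by those factors and rescale them to sum to one.

The factors might not hold as composition changes, so the lopsided blends decide it. If reweighting restores them, I plot estimated cell shares. If it doesn't, my axis says "share of reads", and the caption identifies those two species as possible overestimates.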